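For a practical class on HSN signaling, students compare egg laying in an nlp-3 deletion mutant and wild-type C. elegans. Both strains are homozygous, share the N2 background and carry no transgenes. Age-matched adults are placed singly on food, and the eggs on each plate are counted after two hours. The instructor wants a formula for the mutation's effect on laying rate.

Each worm's expected count equals its laying rate multiplied by time, so the rate is estimated as total eggs divided by total worm-hours. With equal durations, the relative rate is simply the mutant mean divided by the wild-type mean.

An extra term would arise with homozygous wzIs30, which can damage developing HSNs unequally across backgrounds and calls for testing heterozygous cross progeny. These worms have no transgene, so that term is absent. Compare the stocks directly, and obtain a confidence interval for the ratio by resampling individual worms within each strain.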